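An enzymologist would ordinarily take a well-fitted curve showing low efficiency to mean a poor enzyme. But the antibiotic-degrading enzyme KPC-2 only looks that way in phosphate buffer, which competes with its substrate. A feeble competitor can win by numbers, and something else takes the blame.

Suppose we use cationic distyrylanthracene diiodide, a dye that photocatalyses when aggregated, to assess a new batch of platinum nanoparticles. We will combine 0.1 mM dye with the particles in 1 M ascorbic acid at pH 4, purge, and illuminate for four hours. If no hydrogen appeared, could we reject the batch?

Ascorbate has phosphate's numerical advantage here, and probably ousts iodide from the dye much as buffer ousts substrate. The dye dissolves, so even excellent platinum would yield nothing, and rejection would be unjustified. You can keep the concentrated donor, provided that you add the right anion. Ionic strength alone will not assemble the dye.

1. Add sodium iodide to 25 mM. This charge-diffuse anion induces aggregation and still allows platinum to evolve hydrogen.
2. Mix quickly without annealing, which lowers activity about tenfold.
3. Verify particles and stronger fluorescence.
4. Run trusted platinum alongside, with both at 8 µM, and reject the new batch only if it fails while the reference works.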